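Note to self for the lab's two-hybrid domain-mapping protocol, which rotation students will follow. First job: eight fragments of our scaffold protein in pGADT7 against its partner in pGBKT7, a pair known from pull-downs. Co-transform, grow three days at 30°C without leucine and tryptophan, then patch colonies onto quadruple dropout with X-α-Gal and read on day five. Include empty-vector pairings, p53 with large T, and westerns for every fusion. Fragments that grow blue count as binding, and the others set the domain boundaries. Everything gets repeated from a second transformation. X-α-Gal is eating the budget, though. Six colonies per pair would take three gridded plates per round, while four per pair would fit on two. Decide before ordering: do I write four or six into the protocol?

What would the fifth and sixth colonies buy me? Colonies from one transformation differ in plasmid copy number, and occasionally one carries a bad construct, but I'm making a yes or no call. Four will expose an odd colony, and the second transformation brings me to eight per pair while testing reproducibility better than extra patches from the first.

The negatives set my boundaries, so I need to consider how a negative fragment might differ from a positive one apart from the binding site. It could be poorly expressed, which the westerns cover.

It could also have been unlucky in the colonies picked. Would any control tell me so? The westerns show protein, the empty vectors show background, and p53 with large T shows how a strong, unrelated pair behaves. None tells me how reliably a colony carrying my own interaction turns blue.

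I'd naturally expect nearly all of them to, and nothing in my notes suggests otherwise. The correction is an empirical one that no amount of thinking would supply: pairs that bind in pull-downs can activate the reporters in only about 5 to 20% of colonies. At the low end, six patches would yield 0.3 positives on average, so a student would usually record a binding fragment as negative. A hundred would yield about five.

I won't write four or six. I'll specify 100 individual colonies per pair and per empty-vector control, and count a fragment as binding when it clearly exceeds background in both transformations. I'll include the full-length scaffold too, since its responding fraction will show whether my pair has this problem. The order will be mostly quadruple dropout plates without X-α-Gal, with a few indicator plates for confirming whatever grows.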